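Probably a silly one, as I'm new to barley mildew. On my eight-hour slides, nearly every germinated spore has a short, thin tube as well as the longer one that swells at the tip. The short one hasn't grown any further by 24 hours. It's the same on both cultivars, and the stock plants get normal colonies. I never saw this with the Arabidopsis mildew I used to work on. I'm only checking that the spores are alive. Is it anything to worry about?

There's nothing to worry about. The short one is the primary germ tube, a normal feature of Blumeria, and your spores are alive and developing properly. The powdery mildews that infect Arabidopsis don't make one, which is why you haven't met it before.

It emerges first, helps the spore attach, sense the leaf surface and take up water, then stays short and never forms a haustorium. The longer one is the appressorial germ tube, which does the infecting. At about 20°C, you can expect roughly this sequence:

- The primary germ tube appears within an hour or two.
- The second tube emerges at three to four hours and forms a swollen, hooked appressorium by eight to twelve.
- Penetration follows at around 12 to 16 hours, with young haustoria visible by 24.
- Successful infections have spreading surface hyphae by 48 hours.

For a routine viability check, your eight-hour slides are fine. Count about 100 well-separated spores and note the proportion with the longer tube, so you have a baseline for spotting a poor batch. Shaking the stock plants a day before use removes old conidia and makes germination more consistent.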